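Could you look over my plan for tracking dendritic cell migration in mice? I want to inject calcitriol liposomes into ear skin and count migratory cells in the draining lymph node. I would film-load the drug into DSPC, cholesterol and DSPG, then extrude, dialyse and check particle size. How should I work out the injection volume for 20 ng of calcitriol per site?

Change the main lipid to DOPC first. Your DSPC mixture keeps only about 2% of its calcitriol through extrusion and dialysis, so an injection calculated from the recipe would carry around 0.4 ng, even with perfectly acceptable particles. DOPC keeps about 60% and barely alters size or zeta potential.

Then assay each finished batch, for instance by reversed-phase HPLC at 252 nm, since even DOPC leaves a sizeable shortfall. Divide 20 ng by the measured concentration in ng/µL, and inject that many microlitres of the DOPC stock.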